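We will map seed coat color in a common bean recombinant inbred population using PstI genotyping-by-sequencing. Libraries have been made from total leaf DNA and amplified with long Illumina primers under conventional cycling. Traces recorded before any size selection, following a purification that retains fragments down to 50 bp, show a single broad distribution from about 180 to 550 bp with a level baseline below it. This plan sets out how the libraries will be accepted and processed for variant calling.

The libraries will be accepted as prepared. Total bean DNA can yield a competing mitochondrial amplicon near 90 bp, which would justify Triton X-100 organelle depletion and two-step PCR with 72°C annealing. Our traces were taken while such a product would still have been visible, and they show none, so neither change is needed.

We will pool equimolar amounts, select about 200 to 500 bp and sequence. Reads will be demultiplexed, trimmed and aligned to the bean reference, and variants will be filtered on depth, missingness and segregation before mapping.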